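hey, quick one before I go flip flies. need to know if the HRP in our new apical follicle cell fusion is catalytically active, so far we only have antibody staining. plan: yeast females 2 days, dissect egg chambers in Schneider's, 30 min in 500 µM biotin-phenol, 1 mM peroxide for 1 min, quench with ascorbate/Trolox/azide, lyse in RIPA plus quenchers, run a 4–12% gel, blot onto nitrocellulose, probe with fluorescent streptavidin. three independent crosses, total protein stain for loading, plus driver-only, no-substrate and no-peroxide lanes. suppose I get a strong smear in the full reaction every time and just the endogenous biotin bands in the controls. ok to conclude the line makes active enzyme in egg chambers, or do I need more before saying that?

What else could give us that smear if the fusion were dead? The strongest candidate is an endogenous peroxidase, since late egg chambers use one to crosslink the eggshell. It could need both biotin-phenol and peroxide, so the two omission lanes wouldn't exclude it. However, driver-only chambers given the full reaction contain the same enzyme, and in your scenario they show no smear. We would need a large difference in egg chamber stages between genotypes in all three crosses, which is unlikely with females yeasted alike.

Next we can ask whether labeling happens after lysis, when the enzyme meets proteins and reagents it couldn't previously reach. Ascorbate and Trolox scavenge the radicals, azide inhibits HRP, and all three are present before and during extraction. That leaves little room for a strong reaction in the tube. Even a trace of such labeling would require the flies to have made a working enzyme.

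HRP also needs heme, calcium and disulfide bonds formed in the secretory pathway, and the apical follicle surface faces the oocyte, where substrate access could be limited. Those problems would weaken or abolish the signal, so they would matter if we were interpreting a blank lane. They cannot explain a strong positive. Endogenous biotinylated carboxylases give discrete bands already visible in the controls, and the total protein stain rules out underloaded control lanes. Finally, a clipped or mislocalized fusion could label proteins just as well, and the blot wouldn't tell us. But that bears on where the enzyme works, while your claim is only that it is active.

So go ahead as planned, with nothing added. A reproducible smear that depends on the transgene, the substrate and peroxide leaves very little risk of a false positive, and I would be highly confident saying that the line makes active HRP in egg chambers. That wording matches what the experiment measures, so you can go and flip your flies.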